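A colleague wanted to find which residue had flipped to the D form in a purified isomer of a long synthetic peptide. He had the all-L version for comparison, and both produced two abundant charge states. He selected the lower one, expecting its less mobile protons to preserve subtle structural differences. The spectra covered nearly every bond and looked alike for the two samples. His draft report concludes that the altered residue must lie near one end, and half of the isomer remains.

Test the precursor charge before using any more of the isomer. Run a known central epimer against the all-L peptide at both charges, and keep the one that reveals its site. A lower charge can fragment thoroughly while carrying no positional information, so his coverage proves nothing about suitability. If no standard is available, try the higher charge, treating it as a guess.

Then record about twenty HCD spectra per sample at 20% normalised collision energy. Match b and y ions within 10 ppm, with charges kept apart, and express each as a fraction of total matched intensity. Subtract reference from isomer for the doubly charged y ions, and use t-tests to find the largest significant rise. If that is y(n) in a chain of N residues, report about three residues including N − n and N − n − 1.

He should withdraw his conclusion. Sites near the ends can be invisible, but an unsuitable charge also gives matching spectra. The approach has narrow support, so any new assignment should be checked with a synthetic epimer.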